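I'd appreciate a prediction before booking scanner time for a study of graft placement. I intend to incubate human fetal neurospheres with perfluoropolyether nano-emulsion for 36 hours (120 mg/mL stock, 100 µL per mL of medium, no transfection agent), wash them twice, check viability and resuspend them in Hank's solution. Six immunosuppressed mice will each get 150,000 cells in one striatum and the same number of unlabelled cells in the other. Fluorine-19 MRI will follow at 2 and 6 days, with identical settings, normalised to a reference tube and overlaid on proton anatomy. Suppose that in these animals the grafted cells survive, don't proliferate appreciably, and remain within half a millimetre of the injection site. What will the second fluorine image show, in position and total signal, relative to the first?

Most of the emulsion stays in the medium and leaves with the washes, while a small fraction enters intracellular vesicles. Some droplets could remain trapped between cells and be injected. To distort the comparison, these would have to be a substantial share of the fluorine and leave the region between days 2 and 6. Washing and slow particle clearance from brain tissue make that unlikely. Losses in the syringe or by reflux precede both scans and cancel out.

Internalised label could also be released. However, perfluoropolyether is not metabolised and is practically insoluble in water and membranes, so living cells should retain most of it over four days. Even an exported droplet would keep contributing signal until carried away. With survival and negligible division stipulated, there is no major route of loss or dilution. Movement within half a millimetre is roughly one typical fluorine voxel or less, so little label should spread below the detection threshold.

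The day 6 image should therefore show a spot at the same striatal position, with approximately the same reference-normalised total signal as on day 2, within measurement error. The unlabelled side should show no fluorine signal above noise.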